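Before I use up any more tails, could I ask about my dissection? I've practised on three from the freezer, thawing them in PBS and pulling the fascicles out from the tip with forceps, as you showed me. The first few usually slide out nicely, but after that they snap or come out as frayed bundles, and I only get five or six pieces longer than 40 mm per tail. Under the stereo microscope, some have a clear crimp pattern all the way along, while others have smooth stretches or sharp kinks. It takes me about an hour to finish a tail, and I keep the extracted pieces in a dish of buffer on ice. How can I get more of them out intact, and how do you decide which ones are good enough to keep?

Since the first few slide out well, your tails are probably fine. Most likely you are then gripping fascicles that are still anchored further up, or dragging them through a crushed end. Work towards the base in steps: grip the last one or two vertebrae with a haemostat, bend and twist until the joint separates, and draw that piece away slowly, in line with the tail. Its fascicles will trail behind it. Cut them off into buffer and repeat, holding the remaining tail lightly so that you don't pinch the tendons. Later pieces will naturally be shorter.

The next suspect is drying, as exposed fascicles dry within minutes. Keep the tail submerged, and make sure the thick end has fully thawed, allowing about 30 minutes at room temperature. If a fresh joint restores easy sliding, anchoring was the problem. If they still resist, skin the tail, slit the sheath lengthwise, cut a 60 mm length of tendon and tease it apart under PBS. This is slower but stretches them least.

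Keep pieces with an even diameter and continuous crimp over the whole test length. Reject any with fraying, sharp kinks or persistent smooth stretches, which suggest crushing or overstretching. Before rejecting a smooth one, let it lie slack and rotate it under low-angle light or between crossed polarisers, because crimp can vanish at some lighting angles. Damage at the ends is fine if you can trim it off, so always handle the same end.

An hour is reasonable while learning, and buffer on ice is fine for that long. Avoid soaking them overnight, as they swell in PBS, and freeze any spares sealed with damp gauze. Try the changes on one tail, keeping early and late pulls in separate dishes to see where damage starts. From an adult rat tail, a couple of dozen good pieces is a reasonable target.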